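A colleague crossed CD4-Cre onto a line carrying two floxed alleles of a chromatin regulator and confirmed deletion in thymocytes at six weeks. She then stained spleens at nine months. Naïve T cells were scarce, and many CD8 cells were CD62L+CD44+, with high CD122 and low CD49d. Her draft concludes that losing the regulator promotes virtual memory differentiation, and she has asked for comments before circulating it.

The usual approach is to verify deletion once and then identify populations by their markers, but this assumes that the cells in an old spleen share the genotype of a young thymus. CD4-Cre deletes in over 99% of double-positive thymocytes. If the mutants then dwindle and divide poorly, lymphopenia can drive the few undeleted cells to take over a subset. These escapees become CD44-high and may display the same virtual memory markers. The draft needs the following work.

First, obtain absolute CD4 and CD8 subset counts at about 2, 6, and 12 months. These show when cells are lost, although normal CD44-high frequencies cannot rule out replacement.

Second, and most importantly, genotype the populations themselves. Sort naïve, CD62L−CD44+, and CD62L+CD44+ cells from young and aged mice, and run genomic PCR that distinguishes floxed from deleted alleles. Include CD4 cells as well as CD8 cells, since the affected lineages and ages vary between knockouts.

Third, quantify samples that give both bands by qPCR. Subtract the Ct of an unaffected locus from that of the floxed exon, then subtract the same difference in Cre-negative floxed cells to get ΔΔCt. The retained allele fraction is r = 2^(−ΔΔCt). Between r and min(2r, 1) of the cells have an intact copy and must come off the mutant count.

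Fourth, study the defect in young subsets with verified deletion. A 14-day BrdU pulse and 60-day chase helps separate low production from poor persistence. Transfer dye-labeled naïve cells into Rag-deficient hosts, checking homing on day 2 and division on days 4 to 7. Mutants unable to divide there are unlikely to have generated the population. Questions about true memory require inducible deletion after a primary response.

If the population retains the gene, she should report mutant loss with compensatory outgrowth, which alone cannot distinguish defective survival from defective proliferation. If it is fully deleted, altered differentiation and homeostatic expansion both remain plausible. For now, she can report only its surface phenotype.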